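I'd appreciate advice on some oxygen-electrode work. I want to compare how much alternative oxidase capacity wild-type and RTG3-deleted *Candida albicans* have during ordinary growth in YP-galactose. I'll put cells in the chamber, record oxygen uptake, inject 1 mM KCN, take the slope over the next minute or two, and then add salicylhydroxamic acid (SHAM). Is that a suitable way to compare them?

Yes, it is. Cyanide causes trouble when you use it to induce AOX2 and ask which regulator is responsible, because its dominant Zcf2 route hides Rtg3's part. Your brief reading measures enzyme that the cells already contain, and cyanide serves only to shut off Complex IV, so that concern does not apply.

1. Calibrate the electrode at the assay temperature, and harvest both strains at the same growth stage.
2. Load matched amounts of cells and record a steady initial rate, with plenty of oxygen remaining.
3. Inject the cyanide and take the slope as soon as it settles.
4. Add SHAM and record the residual rate, checking separately that its solvent has no effect.
5. Subtract the rate with both inhibitors from the rate with cyanide alone, then divide by cell number or dry mass.

Repeat this with independent cultures. The result is capacity, which can exceed the flux through the enzyme in uninhibited cells. Keep cyanide in your protocol and compare the two strains' values directly.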